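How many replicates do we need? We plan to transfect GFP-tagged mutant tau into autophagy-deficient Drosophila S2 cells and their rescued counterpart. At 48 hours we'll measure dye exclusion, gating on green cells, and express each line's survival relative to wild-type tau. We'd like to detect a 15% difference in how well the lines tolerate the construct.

**Best answer:** Unequal transfection efficiency is the usual worry, but your green gate largely handles that. I'd look at the baseline, which is itself a treatment. When a reference produces some of the effect being measured, correcting for it removes real signal. In assays of bacteria capturing non-infectious virus particles, "blank" particles lacking the targeted protein can stick nonspecifically more than complete particles do, probably through sugars, so subtracting them understates capture.

Your blank is an overexpressed protein in cells that clear protein poorly. If wild-type tau kills only the deficient line, that line's ratio rises towards one and the rescue shrinks. More replicates would just make the wrong estimate more precise.

Supposedly harmless constructs can selectively kill fibroblasts with impaired proteostasis. In S2 cells that's a suspicion, so start with a triplicate pilot. Give each line reagent without DNA, GFP alone, wild-type tau and mutant tau. Divide every construct's viable fraction by that line's reagent-only value. Harmless controls should score near one in both lines. If yours don't, keep reagent-only wells as the denominator, and calculate your replicate number from the variation in those values.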